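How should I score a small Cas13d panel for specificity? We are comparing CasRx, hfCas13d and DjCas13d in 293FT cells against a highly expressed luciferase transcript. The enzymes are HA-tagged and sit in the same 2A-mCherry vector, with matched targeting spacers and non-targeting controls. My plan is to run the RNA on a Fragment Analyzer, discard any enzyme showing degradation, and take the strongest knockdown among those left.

Rank them by how much mCherry survives when the guide is active, and remove the degradation filter entirely. That filter could throw out your best candidate. hfCas13d occasionally fragments rRNA while doing little to the transcriptome, whereas DjCas13d can pass with intact rRNA and hundreds of altered genes. The orthologs may simply favor different substrates.

Your vectors are already suitable, assuming each guide has its enzyme's own direct repeat. Transfect quadruplicate wells and read red fluorescence after 48 hours with identical settings. Subtract background, then divide each enzyme's luciferase-guide signal by its own non-targeting signal. Among enzymes that silence luciferase about equally, prefer the ratio closest to one. Test the enzyme-by-guide interaction by two-way ANOVA.

Next, blot for HA in control wells, since equal DNA can give severalfold different protein levels. If the dirtier enzyme is scarcer, excess expression is ruled out. Otherwise, titrate it down using filler DNA and retest.

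The reporter is only known to agree with RNA-seq for overexpressed targets, and on limited evidence, so sequence triplicates if much depends on the choice.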